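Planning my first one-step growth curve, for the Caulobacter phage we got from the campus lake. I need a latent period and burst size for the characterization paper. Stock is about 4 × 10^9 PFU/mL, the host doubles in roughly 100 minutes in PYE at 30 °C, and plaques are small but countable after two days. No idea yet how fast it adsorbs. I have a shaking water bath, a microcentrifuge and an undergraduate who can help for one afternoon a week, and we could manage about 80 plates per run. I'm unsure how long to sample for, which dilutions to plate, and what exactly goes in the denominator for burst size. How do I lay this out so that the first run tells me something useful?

Treat the first run as a broad pilot, sampling every 20 minutes for four hours, since the latent period could well be as long as a host doubling or more. For burst size, the denominator is the number of infected cells, which is your early total count minus free phage.

1. Titer the stock that week, and grow the host to early exponential phase, about 2 × 10^8 cells/mL. Prewarm all the PYE.
2. Add 10 µL of a 1:20 stock dilution to 1 mL of cells, for an MOI near 0.01. Call this time zero, and allow 15 minutes at 30 °C.
3. Spin for two minutes at about 8,000 × g, saving the supernatant. Wash once and resuspend in 1 mL. Titer the supernatant at 10^-3 and 10^-4 to estimate adsorption.
4. Dilute 20 µL into 20 mL of PYE to make flask A, which largely stops further adsorption. Make flasks B and C as 1:10 and 1:100 dilutions of A, and shake all three at 30 °C.
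5. Immediately plate 100 µL of A in triplicate, expecting up to 200 plaques each. Also pass some through a 0.45 µm filter and plate it in triplicate for free phage.
6. From 40 to 240 minutes, plate 100 µL from each flask in duplicate. Plate straight away, because infected cells keep lysing. That makes about 76 plates overall, and it works best with one person sampling and the other pouring.

Correct for dilution and plot PFU/mL on a log scale. The latent period ends where counts begin rising. Burst size is the plateau titer minus initial free phage, divided by infected cells.

Since your plaques are small, try 0.3% ordinary agar beside your usual overlay when you titer the stock, as a softer gel may enlarge them and raise the count. Then keep one recipe for every run so that counts stay comparable.

Many Caulobacter phages attach to swarmer pili or flagella, so handle cells gently and expect incomplete adsorption. If baseline counts fall below about 30, use tenfold more phage next time. If there is no plateau, sample longer. For the paper, run three independent cultures with 10-minute sampling around the rise.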